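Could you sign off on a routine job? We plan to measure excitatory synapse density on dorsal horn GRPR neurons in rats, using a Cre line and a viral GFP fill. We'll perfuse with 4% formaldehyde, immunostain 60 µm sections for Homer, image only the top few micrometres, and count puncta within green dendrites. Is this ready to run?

Most people would ask about antibody penetration, but imaging near the surface takes care of that. My concern is that one molecule will stand for a whole structure, in cells where you haven't checked that it can. A marker's sensitivity can differ between cell types, and wherever it is faint, real structures get recorded as absent.

In mice, many excitatory synapses on GRPR neurons barely stain for Homer, although neighbouring synapses are bright and Homer1 mRNA is normal. Nobody knows why, so I can only suspect the same in rats. If it holds, your density will be too low, from sections that look excellent.

Run a pilot first. Pick spines in the GFP channel alone, then see whether they consistently contain clear Homer puncta. If they do, go ahead. If many don't, co-inject Cre-dependent PSD95-tagRFP virus with the fill, and count red puncta in dendrites expressing both. The mouse doses are about 5 × 10⁹ genome copies of the tag vector and 2.6 × 10⁸ of the GFP vector per 300 nl, and may need adjusting for rats. Because extra PSD95 can alter synapses, confirm that the puncta face glutamatergic boutons, and compare spine density with rats given only the fill.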